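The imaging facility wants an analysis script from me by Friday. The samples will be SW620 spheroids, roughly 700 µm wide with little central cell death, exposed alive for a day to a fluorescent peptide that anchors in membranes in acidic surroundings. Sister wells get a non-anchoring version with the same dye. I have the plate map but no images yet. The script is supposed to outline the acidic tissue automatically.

Most people would start by fitting a decay from the surface, assuming that little peptide reaches the middle. That model would miss my target. With pH-low insertion peptide (pHLIP) variant 3, a day of acid-dependent retention appears to outweigh poor penetration. My script must allow a moderate, nonspecific outer 50 µm, a valley near 50-100 µm, and a far brighter core.

I will request 2 µM for 24 hours, with K-pHLIP controls in parallel, followed by washing, 4% paraformaldehyde, and 5 µm equatorial cryosections. The script will subtract background, average in 20 µm depth bins, and find the valley. It will then outline the deeper region where pHLIP climbs and the control does not. The dyes match, so no dye rescaling is needed.

Support for this shape is limited to one colorectal line, so I will inspect our curves before trusting the outlines. Dim cores would call for varying exposure time and spheroid size to tell delivery from acidity. Without calibration, the output will be a region with no pH value attached.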